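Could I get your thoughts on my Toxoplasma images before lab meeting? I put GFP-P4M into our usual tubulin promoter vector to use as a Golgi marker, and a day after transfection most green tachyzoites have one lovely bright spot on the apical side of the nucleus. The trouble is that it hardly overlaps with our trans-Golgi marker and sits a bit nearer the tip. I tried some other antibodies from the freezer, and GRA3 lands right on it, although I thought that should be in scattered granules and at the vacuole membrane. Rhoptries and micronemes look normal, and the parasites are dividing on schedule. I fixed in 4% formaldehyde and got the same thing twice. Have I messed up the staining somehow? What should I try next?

Your staining is probably fine. Strongly expressed P4M can create that spot, trapping GRA3 in a cluster of undersized vesicles just beyond the trans-Golgi, probably by sequestering PI4P and stalling dense granule maturation. Rhoptries, micronemes and division typically stay normal, so they can't validate the probe.

1. Before lab meeting, check GFP-negative parasites on the same coverslips. Normal GRA3 there implicates the probe, especially if trapping increases with GFP brightness.
2. Image green parasites without GRA3 antibody to exclude bleed-through, and stain another granule protein, such as GRA2, looking for reduced delivery to the vacuole.
3. Express a P4M mutant that cannot bind PI4P (K568A), which should leave GRA3 normal.
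4. Lower expression with a weaker promoter, or a destabilisation domain and brief Shield-1 induction.

For a Golgi marker, use GRASP instead. For native PI4P, use dim P4M or the weaker binder GOLPH3, checking that GRA3 stays normal. I'd present the spot as likely probe-induced, suggesting a PI4P requirement in granule formation, with controls pending.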